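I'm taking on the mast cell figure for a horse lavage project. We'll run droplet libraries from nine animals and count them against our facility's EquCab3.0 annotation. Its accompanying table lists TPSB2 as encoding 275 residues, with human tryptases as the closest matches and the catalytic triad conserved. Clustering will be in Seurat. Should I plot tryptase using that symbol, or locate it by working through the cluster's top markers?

I'd be retrieving a gene by name in a species whose names aren't always dependable. A marker can vanish that way when its locus bears an unrelated symbol. Horse tryptase apparently does so in NCBI's EquCab3.0 annotation, reportedly release 103, where it is called RET. Recovering it there means spotting the odd mast cell marker and examining its protein.

Other releases and providers can name it correctly, though, and the encoded protein is what decides. Our TPSB2 entry already has the length, homology and active site of a tryptase, in the same annotation that will produce my matrix. Searching the marker list would repeat an identification that I already have.

I'll plot TPSB2 directly, next to MS4A2 and FCER1A, and title the panel "tryptase".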